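A torpor cutoff is meant to separate cold bats from warm ones. It is often anchored to skin temperature just before evening flight, but at cool sites bats can depart with cold skin. The cutoff then sinks, and real torpor goes uncounted.

My tendon reading was similar. Collagen stretch is expressed relative to a starting spacing measured by X-rays. Methylglyoxal treatment shortens that spacing, so fibrils seem more extensible even when they finish where controls do. In both, the supposed fixed point has moved.

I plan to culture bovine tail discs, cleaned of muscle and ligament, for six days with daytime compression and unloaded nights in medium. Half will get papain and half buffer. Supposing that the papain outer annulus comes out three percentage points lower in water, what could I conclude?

I too would be assuming that my anchor stays put, and any shift in it would pass for an effect. My buffer discs correspond to the departure temperature and the starting spacing. Control outer annulus can swell above its fresh water content in culture, so I might report dehydration in papain discs that are still near native. Other labs' results are mixed, so I must check mine.

Drying destroys the sample, so unlike a bat, a disc can't supply its own baseline. I'll randomize discs from every tail to a day 0 group, weighed at dissection. Papain below day 0 would support dehydration. If buffer is above day 0 and papain's interval lies within a preset margin of it, I'll report only that treated tissue lacked the swelling.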